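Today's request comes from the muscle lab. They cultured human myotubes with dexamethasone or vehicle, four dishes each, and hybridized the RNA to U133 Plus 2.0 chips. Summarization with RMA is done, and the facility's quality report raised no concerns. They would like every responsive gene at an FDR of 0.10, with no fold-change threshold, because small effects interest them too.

Small effects are where I can least trust RMA alone. It can leave distortion that depends on brightness, especially when more genes move one way than the other. Between treatments this creates false hits, and among replicates it hides true ones.

So I'll start by plotting M, the difference of log2 group means, against A, their average. A lowess line lying along zero, here and for individual chips against the reference below, means I can go ahead. A tilt, arch or S calls for correction:

1. I remove controls, leaving N probe sets.
2. I rank within chips and discard the (N − 5000)/4 rows whose ranks vary most across all eight. I do this four times, re-ranking because responsive genes displace their unchanged neighbors.
3. I compute each row's reference r by averaging its middle four values.
4. For each chip's values x, I fit lowess, span 0.25, to x − r versus (x + r)/2 on the 5,000 survivors.
5. I subtract the interpolated curve from the whole chip.

Before testing, I want to see flatter plots and lower replicate variance. Hits that vanish will be doubtful, though not disproved.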